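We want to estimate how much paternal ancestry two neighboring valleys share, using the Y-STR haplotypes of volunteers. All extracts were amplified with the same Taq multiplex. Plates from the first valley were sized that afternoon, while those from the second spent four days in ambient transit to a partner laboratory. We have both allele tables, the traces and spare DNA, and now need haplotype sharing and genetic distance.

Reamplify second-valley samples and size them immediately before counting matches. A match requires agreement at every locus, and each allele is inferred from length. During transit, surviving Taq can extend already A-tailed fragments by another base, sometimes replacing the true peak entirely. One affected locus therefore breaks real matches, and because only one valley's plates traveled, handling masquerades as ancestry. Not every multiplex does this, so look for loci where shipped calls exceed fresh ones by one base. Retype those throughout, then calculate distances. Before future shipments, add EDTA to about 3 mM directly after cycling, since chilling is insufficient.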